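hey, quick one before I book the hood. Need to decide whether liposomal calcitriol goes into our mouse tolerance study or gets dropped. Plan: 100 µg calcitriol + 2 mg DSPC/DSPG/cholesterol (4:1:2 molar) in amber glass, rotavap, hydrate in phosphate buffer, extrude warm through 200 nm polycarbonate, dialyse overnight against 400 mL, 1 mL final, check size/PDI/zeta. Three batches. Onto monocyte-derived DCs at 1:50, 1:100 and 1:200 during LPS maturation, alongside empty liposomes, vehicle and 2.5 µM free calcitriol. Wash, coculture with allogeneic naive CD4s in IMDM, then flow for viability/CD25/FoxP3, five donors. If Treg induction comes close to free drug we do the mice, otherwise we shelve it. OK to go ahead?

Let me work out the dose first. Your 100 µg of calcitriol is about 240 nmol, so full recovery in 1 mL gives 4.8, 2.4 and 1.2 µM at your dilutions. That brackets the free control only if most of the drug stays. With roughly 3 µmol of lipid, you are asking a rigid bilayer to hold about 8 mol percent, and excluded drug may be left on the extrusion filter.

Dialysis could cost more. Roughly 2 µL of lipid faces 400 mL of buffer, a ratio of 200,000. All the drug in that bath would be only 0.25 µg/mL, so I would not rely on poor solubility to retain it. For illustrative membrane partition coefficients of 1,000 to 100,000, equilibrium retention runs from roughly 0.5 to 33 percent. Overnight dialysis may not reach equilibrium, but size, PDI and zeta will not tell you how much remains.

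How much loss can your comparison tolerate? Your strongest dilution matches the free control only if about half the drug stays. At 5 percent retention it would give about 0.24 µM, a tenth of the control, and catching up would mean making a fifth of the culture liposome stock. You cannot assume that so low a dose will induce FoxP3, even if it has some effect on the DCs. All three batches could fall short together, and you would shelve the idea over a loading problem. Empty liposomes and vehicle would not reveal that.

The part I would change is the bilayer. Saturated DSPC chains packed with cholesterol probably leave little room for calcitriol, whereas an unsaturated lipid should hold it better through both extrusion and dialysis.

So I would not go ahead as written. Replace DSPC with DOPC at the same molar ratio. Then measure calcitriol in each dialysed batch by HPLC after dissolving an aliquot in solvent, and set the dilutions from that number so that they include a true 2.5 µM. Only that matched comparison should decide the mice.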